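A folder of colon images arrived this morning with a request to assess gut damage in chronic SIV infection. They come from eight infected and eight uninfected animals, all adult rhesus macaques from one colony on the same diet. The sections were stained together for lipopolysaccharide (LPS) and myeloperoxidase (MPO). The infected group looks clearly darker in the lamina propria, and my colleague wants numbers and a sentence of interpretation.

Can I read more staining as more damage here? That reading fails when species start from different baselines. An uninfected African green monkey can have as much colonic LPS and MPO as some chronically infected rhesus, despite a continuous epithelium and almost no LPS in distant nodes. Comparing those species would require separate baselines, along with evidence of epithelial breaks and spread.

These animals are all rhesus, though, and the uninfected group supplies the right baseline. Healthy rhesus colon has virtually no MPO-positive cells, and increases in both markers are useful signs of damage in this species. The ordinary comparison will do.

I will code the images so that I score them blind, take about ten fields at 200× per animal, and calculate 100 × positive area / tissue area for each stain. Each monkey contributes one mean. Then I will compare the groups and report the differences with confidence intervals. If the numbers support the visual impression, I will write that infection is associated with increased microbial translocation and inflammation, consistent with barrier damage.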